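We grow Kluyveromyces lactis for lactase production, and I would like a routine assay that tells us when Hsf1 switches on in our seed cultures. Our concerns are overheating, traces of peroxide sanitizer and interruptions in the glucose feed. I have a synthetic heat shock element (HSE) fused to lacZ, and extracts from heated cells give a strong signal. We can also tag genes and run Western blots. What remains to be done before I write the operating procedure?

So far you have an assay for overheating. In Saccharomyces cerevisiae, good heat reporters can have opposite gaps: HSE-lacZ may catch peroxide yet barely notice glucose withdrawal, while Hsp26 and Btn2 fusions may catch withdrawal yet barely notice peroxide. A procedure requiring two positives could overlook both sanitizer carryover and a failed feed. Findings are mixed even in that species, so you need to map the gaps in yours.

Make separate GFP fusions to native heat-inducible genes, starting with any counterparts of HSP26 and BTN2, and blot them against actin. Challenge these and your lacZ strain during exponential growth with heat, a peroxide series reaching millimolar levels, and several hours in 0.05% glucose. Handle controls identically, including a transfer into 2% glucose for the starvation control.

For every pairing, divide the stressed reading by its control. Write into the procedure which reporters reliably detect each fault, and let any one raise a flag. Use them all for unexplained upsets. Before attributing a flag to Hsf1, verify that mutating that promoter's HSEs removes the induction.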